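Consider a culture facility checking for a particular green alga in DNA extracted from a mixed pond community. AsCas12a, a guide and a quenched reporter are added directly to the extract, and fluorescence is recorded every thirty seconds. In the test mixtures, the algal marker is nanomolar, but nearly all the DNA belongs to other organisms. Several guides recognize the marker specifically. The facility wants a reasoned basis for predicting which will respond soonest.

Rank the seeds, the first eight guide-spacer bases beside the PAM, by high purine content (roughly five or more), then low GC, placing pyrimidine-rich and especially uracil-rich seeds last.

To see why, note that the enzyme pauses wherever background offers a PAM and matching seed. Roughly, time lost = decoys visited × time per visit. Random DNA equalizes expected decoy numbers, yet slowdowns still differ severalfold, so counting cannot suffice. Composition tracks that difference, perhaps because GC-rich hybrids linger, purines hasten target invasion and uracils wobble-pair. These explanations are unproven and the evidence is limited, so confirm by comparing half-plateau times in pond DNA.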